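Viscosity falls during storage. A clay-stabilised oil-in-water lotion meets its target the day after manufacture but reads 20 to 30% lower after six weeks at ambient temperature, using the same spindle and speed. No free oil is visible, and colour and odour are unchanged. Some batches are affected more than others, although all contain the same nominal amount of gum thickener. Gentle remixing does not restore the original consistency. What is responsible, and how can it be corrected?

The likeliest cause is breakdown of the gum by enzymes, introduced with raw materials or produced by microbes. This fits the irreversible loss and batch variation, and can occur without odour or discoloration.

1. For enzymes or microbes, run plate counts on good and poor batches, gum, clay and process water. Correct with better sanitation, low-count ingredients and a challenge-tested preservative. Enzymes can persist despite clean counts, so also trace ingredient lots.
2. Drifting pH can hydrolyse the gum or weaken the clay network. Compare current and release values, and buffer if they have moved.
3. Salts or incomplete clay dispersion can make the network slowly rearrange. Compare conductivity and mixing records. Hydrate the clay fully in hot deionised water, then add the gum, with salts last.
4. Coalescence can thin a lotion without releasing oil. If microscopy shows larger droplets, increase the clay or improve homogenisation.

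The quickest enzyme check is to mix a little thinned lotion into fresh, preserved gum solution, alongside a control using lotion boiled for 15 minutes. Faster thinning with the unboiled sample over a few days at 30 °C points to biological breakdown.

If nothing stands out, make pilot batches with a new gum lot or a more resistant gum such as xanthan, and follow them at ambient and 40 °C. Hold affected batches until the counts are back.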